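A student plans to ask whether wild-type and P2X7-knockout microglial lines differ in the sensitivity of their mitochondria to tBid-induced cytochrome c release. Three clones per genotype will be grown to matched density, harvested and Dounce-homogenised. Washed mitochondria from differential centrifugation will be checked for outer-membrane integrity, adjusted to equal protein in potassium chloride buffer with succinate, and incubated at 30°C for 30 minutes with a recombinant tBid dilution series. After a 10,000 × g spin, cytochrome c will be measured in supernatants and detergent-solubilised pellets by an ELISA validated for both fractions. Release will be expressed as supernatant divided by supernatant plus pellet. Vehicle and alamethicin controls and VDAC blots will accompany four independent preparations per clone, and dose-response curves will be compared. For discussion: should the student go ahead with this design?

Cytochrome c appears in the supernatant whenever the outer membrane opens, whether through tBid-driven pores or through damage during handling. If one genotype had more fragile mitochondria, it could look more sensitive without responding differently to tBid. The integrity check addresses this before incubation, and the vehicle control reveals leakage during it. Fragility alone would raise the baseline rather than produce a clean shift along the dose axis.

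Real permeabilisation could also be hidden if cytochrome c stayed bound to the inner membrane, as happens at low ionic strength. Potassium chloride buffer weakens that electrostatic binding, and alamethicin shows how much can be released from each preparation. Detergent might distort the pellet measurement, but the ELISA is validated for both fractions. Dividing by the recovered total also cancels differences in starting cytochrome c content.

Equal protein does not guarantee equal mitochondria, because differential centrifugation brings down lysosomes and other membranes, whose abundance could vary with P2X7 status. That could alter the amount of tBid available per mitochondrion. However, the VDAC blots would expose a substantial imbalance in mitochondrial loading, so this is unlikely to mislead unnoticed.

Washing removes cytosolic BAX, leaving release largely dependent on resident BAK and any membrane-associated BAX. It also removes the setting in which plasma-membrane P2X7 normally signals. These facts would matter for a claim about apoptosis in whole cells, but the question concerns the sensitivity of the mitochondria themselves, and differences in their resident proteins are a legitimate part of the answer. Three clones per genotype, grown to matched density, make it less likely that one unusual line or culture state will pass for a genotype effect.

The student should go ahead as planned. Confidence is reasonably high, since the main risks of a false or concealed difference are already met by the buffer, controls and normalisation. A consistent shift between the curves would support a difference in the tBid sensitivity of mitochondria isolated from these lines.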